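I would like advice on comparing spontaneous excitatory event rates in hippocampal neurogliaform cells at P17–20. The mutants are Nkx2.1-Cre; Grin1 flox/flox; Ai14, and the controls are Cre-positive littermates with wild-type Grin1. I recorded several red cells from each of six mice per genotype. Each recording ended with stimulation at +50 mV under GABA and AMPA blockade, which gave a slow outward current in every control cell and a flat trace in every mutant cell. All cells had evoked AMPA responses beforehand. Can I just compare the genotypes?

Yes, compare them by genotype, using all the labeled cells that pass your quality criteria.

Grouping by label becomes misleading when many labeled cells keep their receptors. With the Htr3A-Cre BAC driver, only about a quarter of labeled Grin1 flox/flox neurogliaform cells lose all synaptic NMDA current, and about half keep NMDA/AMPA ratios above 1, at P16–21 as much as at P6–11. Such a cross requires classifying each cell and using the escapers as controls within the slice.

Your final traces settle that question. Every mutant cell had a working synaptic input and no NMDA response, which fits the nearly complete loss expected from Nkx2.1-Cre. You have no escapers to separate, so proceed as follows.

1. Apply the same limits for access resistance and baseline stability to both groups, with genotype hidden where possible.

2. Take an equal stretch of recording from each cell, at the same time after break-in and before AMPA blockade.

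3. Detect events with one set of parameters. Check that noise is comparable, since noisier traces hide small events.

4. Divide each cell's event count by the duration analyzed. Examine amplitudes too, because larger events are easier to detect.

5. Fit a mixed model with genotype as a fixed effect and mouse as a random effect, or compare the six mouse means per group. Cells from one animal are not independent. Check the residuals, and transform the rates if necessary.

6. Plot the cells and mouse means, and report the difference with its confidence interval.

7. Show the +50 mV responses as validation, describing them as loss of synaptic NMDA current, since they measure function and do not establish a cell's genotype.

This comparison estimates the effect of deletion across the targeted lineage, including any network contribution. Check the extent of loss afresh if you change the driver or allele.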